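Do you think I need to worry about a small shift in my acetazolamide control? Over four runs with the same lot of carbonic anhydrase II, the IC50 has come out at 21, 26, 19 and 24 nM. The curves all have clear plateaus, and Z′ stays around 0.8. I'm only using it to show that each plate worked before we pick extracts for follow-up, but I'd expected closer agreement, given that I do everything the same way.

No, that's very good agreement. Your values average 22.5 nM with a CV of about 14% and show no trend. IC50s commonly vary up to twofold between runs, since small differences in dilution, temperature and timing add up even with identical technique. With clear plateaus and Z′ around 0.8, go ahead and pick your extracts.

For future plates, a simple rule is enough:

- Accept a plate if Z′ is at least 0.5 and the IC50 is within twofold of your average, roughly 11 to 45 nM.
- Log each value, and make fresh acetazolamide and enzyme dilutions if one falls outside that range or you see a steady drift over several runs.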